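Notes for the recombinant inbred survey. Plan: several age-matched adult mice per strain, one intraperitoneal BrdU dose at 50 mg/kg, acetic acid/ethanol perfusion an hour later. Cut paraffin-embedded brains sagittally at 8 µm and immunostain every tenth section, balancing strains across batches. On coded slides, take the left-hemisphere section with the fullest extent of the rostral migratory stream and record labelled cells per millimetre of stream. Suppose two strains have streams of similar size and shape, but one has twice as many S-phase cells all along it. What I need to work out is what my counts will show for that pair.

The simple expectation is about twice as many labelled cells per millimetre in the more proliferative strain. A one-hour pulse marks cells in S phase, with too little time for appreciable division or migration, so the counts should follow the number of S-phase cells where they sit.

One 8 µm section is only a small part of the stream, though. Could the choice of section create or hide the difference? Stained sections are 80 µm apart, so the best one will pass closer to the core in some mice than in others. For that to bias the comparison, the strains would need differently shaped streams, or their extra dividing cells would have to cluster somewhere the section misses. Neither applies to this pair. The streams have similar geometry, and the twofold difference runs all the way along. The same anatomical rule, applied to coded slides, will sample comparable planes in both strains, and dividing by length allows for how much of the stream each section catches. What remains is scatter between animals, which averaging several mice reduces and which is unlikely to swamp a twofold effect. Balanced batches keep staining variation from tracking strain.

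So the simple expectation stands. My counts should show a strain mean roughly twice as high in the strain with more S-phase cells, with individual mice scattered around each mean. I'll keep the single-section design and report BrdU-labelled cells per millimetre.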